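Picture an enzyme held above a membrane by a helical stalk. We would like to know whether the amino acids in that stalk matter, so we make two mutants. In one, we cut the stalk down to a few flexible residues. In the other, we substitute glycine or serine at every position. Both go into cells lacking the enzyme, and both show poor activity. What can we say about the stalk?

Notice the word "helical." Helices are compact, so a floppy chain with equally many residues has far more reach. Our first tether may be too short and our second too long, and we never looked between them! So build a third, with roughly half the native count, and assay all three against wild type, correcting for expression. Then believe the winner. A single complete rescue tells you the sequence is dispensable for activity in that setting, while a failure tells you little. Nobody has established a universal best length, so if nothing rescues, explore around your strongest construct.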